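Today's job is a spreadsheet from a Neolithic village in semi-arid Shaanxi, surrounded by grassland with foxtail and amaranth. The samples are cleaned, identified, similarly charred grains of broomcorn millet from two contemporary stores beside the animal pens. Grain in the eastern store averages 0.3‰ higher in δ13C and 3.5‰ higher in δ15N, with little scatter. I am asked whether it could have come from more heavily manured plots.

Do the wild herbs matter? With animal bones they could, since wild C4 herbs hereabouts can exceed C3 herbs in δ15N by roughly 2.3‰, or 1–5‰ according to species. I would deduct that offset times the difference in C4 intake, after checking it locally because the literature is divided.

But I am comparing one crop species with itself, so there is no dietary mixture to shift. I will calculate the difference and its confidence interval as normal. Heavier manuring is a fair reading, with the customary caveats about soil and water.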